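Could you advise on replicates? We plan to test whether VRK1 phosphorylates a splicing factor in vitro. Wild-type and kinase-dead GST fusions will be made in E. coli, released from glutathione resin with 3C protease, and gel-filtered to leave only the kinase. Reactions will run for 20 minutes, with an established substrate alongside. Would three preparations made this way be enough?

Repeating one recipe also repeats its biases, so I first looked at whether a fusion is standing in for the native enzyme. An appendage can alter one interaction and spare another. A bulky tag on the A2A adenosine receptor's inner tail, for instance, weakens signalling while antagonist binding stays normal. GST-VRK1 preparations can likewise label a protein that cleaved VRK1 does not, while treating the established substrate normally, and replication would never expose that.

This requires the enzyme to be assayed as a fusion, however. Your protease step leaves GST behind, so every reaction already tests the freed kinase.

Three independent preparations are a reasonable plan. Find the linear range, match wild-type and kinase-dead enzyme by molarity, and run both substrates together. If only wild type labels the splicing factor, report direct phosphorylation in vitro, with its efficiency relative to the established substrate.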